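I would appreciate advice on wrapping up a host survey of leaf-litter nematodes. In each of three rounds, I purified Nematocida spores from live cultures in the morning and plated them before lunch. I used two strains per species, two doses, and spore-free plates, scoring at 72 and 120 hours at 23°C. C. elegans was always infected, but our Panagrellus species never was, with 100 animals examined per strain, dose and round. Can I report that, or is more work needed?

Go ahead and report it. Negatives need repeating when the spores have been stored at −80°C, because such stock can fail in a marginal host while still infecting the control. Yours went from live cultures onto plates in one morning, so that concern does not apply.

Write that no infection was detected in this Panagrellus species, and state the strains, doses, temperature, scoring times and spore age. Each set of 100 animals gives a 95% upper bound of about 3% infected for the inoculum it received.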